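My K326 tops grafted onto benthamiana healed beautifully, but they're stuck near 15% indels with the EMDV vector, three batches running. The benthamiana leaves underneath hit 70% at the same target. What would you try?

I'd reverse the graft, with K326 as the rootstock and benthamiana on top. Although you'd expect a growing top to draw in virus with the phloem sap, EMDV can give roughly three times more editing in tobacco as the stock, probably because it infects more of the tissue. The gain may vary with guide and cultivar, so run a few of your current grafts alongside.

Decapitate six to eight week old K326, keeping several leaves and their buds, and cleft graft a benthamiana shoot onto it. Heal for seven days at 27 degrees and 80% humidity under continuous light, then grow at 25 degrees with 16 hour days and rub fresh infected sap onto two scion leaves. Keep the tobacco side shoots, which should show symptoms in about four weeks, and sample their young symptomatic leaves individually a week later.

Meanwhile, separate your existing K326 reads by homeolog and check the spacer and PAM in each. A mismatched copy that amplifies but doesn't cut would dilute the figure, and would need its own guide. You can also cut your current scions back to one or two buds, leaving several infected benthamiana leaves, and test the regrowth three and five weeks later.

If the reversed grafts stay low too, measure indels and viral RNA by RT-qPCR in the same pieces of K326 and benthamiana leaf, including an assay for Cas9. If editing tracks viral load and some patches are high, spread is the limit, and you can use those patches. Uniformly low virus suggests that K326 restricts replication, so try younger plants and compare a few at around 22 and 26 degrees. Direct sap inoculation bypasses the union, but takes poorly in tobacco. Little Cas9 RNA relative to viral RNA, or a shortened RT-PCR product across the cassette, suggests insert loss, so restart from a freshly recovered, verified stock.

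If you're after edited plants, I wouldn't wait for 70%, but expect the edited fraction to be only about half the leaf indel frequency, apparently because infected cells regenerate poorly. That makes the new rootstocks your better source. If time is short, regenerate now from the most symptomatic scion tissue, since a 15% average can hide heavily edited sectors. Raise around 100 shoots for perhaps seven edited plants, keep the slow ones, and genotype the vector-positive shoots first. Partial knockouts can then be finished by selfing or crossing.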